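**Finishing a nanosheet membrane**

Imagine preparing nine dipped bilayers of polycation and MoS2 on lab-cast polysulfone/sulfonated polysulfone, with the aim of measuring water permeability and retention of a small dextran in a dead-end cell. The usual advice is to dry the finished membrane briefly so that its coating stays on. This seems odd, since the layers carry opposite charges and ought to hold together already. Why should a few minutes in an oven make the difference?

The reason is unknown. Drying may press film and support into closer contact, or heat may anchor the film by rearranging the polymer, in which case unheated drying would fail. The effect itself is established: despite their charges, these coatings can partly peel off in water if never dried, and brief oven drying largely prevents it. Use reduced graphene oxide functionalized with poly(diallyldimethylammonium chloride) as the polycation, because it loses about 20% of its permeability on drying, against 40% for the free polymer. Before immersion, dry the membrane at 60 °C for 10 minutes, stopping short of fully dehydrating the support.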